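Fluorescent roGFP sensors measure how oxidising a cell is, relative to the sensor's own midpoint potential. Attaching an enzyme can lower that midpoint, possibly through strain, so using the unfused value makes cells seem too oxidising. A constant taken from a chemical relative pulls the answer toward that relative.

**Exercise**

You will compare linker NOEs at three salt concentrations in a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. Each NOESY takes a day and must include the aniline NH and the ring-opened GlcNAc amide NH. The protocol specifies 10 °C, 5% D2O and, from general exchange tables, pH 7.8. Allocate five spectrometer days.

**Solution**

The schedule rests on a borrowed number. The tables correspond to the unfused sensor, and the linker to the fusion. Here they point too low, so weak cross-peaks could hide a salt effect. This compound's reported optimum is pH 9.4, probably because its aniline needs more base, and its amide withstands more, than the tables imply.

Spend day one on 1D spectra at 10 °C from pH 6 to 10, with finer steps above 8.5. Choose the pH that best shows the weaker NH, confirming it at each salt concentration. On day two, compare proton and carbon shifts with those at pH 6, since substantial differences would restrict your conclusions to alkali. Give the remaining three days to the NOESYs.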